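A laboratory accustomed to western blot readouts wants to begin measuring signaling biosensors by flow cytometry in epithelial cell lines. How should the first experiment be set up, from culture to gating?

Start with one sensor in one easily transfected line, aiming simply to separate known high and low activity. Assuming a CFP/YFP FRET sensor, you need 405 or 445 nm excitation with detectors near 470 nm (donor) and 530 nm (FRET), plus 488 nm excitation to measure YFP directly.

Seed 12-well plates and transfect at about 70% confluence with 0.5 to 1 µg DNA per well. Include untransfected, CFP-only and YFP-only cells, active and inactive sensor mutants, and the wild-type sensor with and without a known stimulus or inhibitor, in triplicate.

After 24 to 48 hours, detach with Accutase, resuspend at about a million cells per ml in phenol-red-free HBSS with 0.5% BSA, and filter through 40 µm mesh. Run promptly with consistent timing, because detachment alters signaling. Even with matched handling, harvesting can drop a small GTPase sensor to baseline, leaving room to see activation but hiding inhibition. Yours may be unaffected, so first image attached and detached cells to see where wild type sits between the mutants.

Gate on cells by scatter, then singlets, then live cells using a far-red viability dye. Select a moderate expression window on direct YFP, excluding saturated events, and collect 10,000 cells within it at fixed voltages. Use the single-color controls to assess bleed-through, then compare median per-cell FRET/donor ratios. Plot ratio against YFP too, which exposes expression artifacts.

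Blot parallel wells to tie the result to your familiar readout. If transfection is poor, make a stable line with piggyBac. If the response is rapid or adhesion dependent, image attached cells instead.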